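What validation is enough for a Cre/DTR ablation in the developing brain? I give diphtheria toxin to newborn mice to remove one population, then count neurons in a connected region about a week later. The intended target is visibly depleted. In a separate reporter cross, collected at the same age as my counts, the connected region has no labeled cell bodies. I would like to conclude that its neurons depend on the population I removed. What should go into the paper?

Map your reporter at the age when you inject, including the region you count, and follow cell death daily from then on. Your present images can underestimate the lesion. Although the DNA rearrangement is permanent, a population can be weakly fluorescent at birth and undetectable a week later. Because killing takes little receptor, you could lose something like half of a population you had considered untouched.

I would do the work in this order.

1. Collect undosed reporter pups on injection day. List every labeled population, however faint, as a potential direct target. This is the step most likely to change your conclusion. Label alone does not prove ablation, though, as some weakly labeled populations are largely spared.

2. Collect dosed pups on each day up to your endpoint, and stain for dying cells and gathering microglia. Unintended death may stay modest for days, peak on the fifth or sixth, and be near background shortly afterward. Sampling only the beginning and end would miss it.

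3. Count surviving neurons in all layers or subdivisions, using strips of constant width. Express each as 100 × ablated count / control count, where controls are Cre-negative littermates that also received toxin. Any population offered as evidence of specificity must have been unlabeled on injection day.

4. Make the intended lesion independently of your driver, for example by electroporating DTR into the target in utero and dosing at the usual age.

5. Remove any unintended population by itself in the same way. You can attribute the phenotype to your intended target if it appears in step 4 and is absent here.

The rough size and timing above come from sparse data on a single driver dosed at birth, so let your own series establish them. Why the label fades is unresolved. Also, direct killing is the likeliest reason for losing an early-labeled population, but lost connections could contribute.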